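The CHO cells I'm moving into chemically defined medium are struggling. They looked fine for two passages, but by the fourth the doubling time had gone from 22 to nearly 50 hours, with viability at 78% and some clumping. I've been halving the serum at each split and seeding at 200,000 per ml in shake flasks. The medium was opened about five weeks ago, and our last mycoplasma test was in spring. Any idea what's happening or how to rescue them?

Most likely the serum has dropped faster than the cells can adapt, and the low seeding density is making it worse. Trouble often starts below about 1% serum.

1. Return to the last serum level that worked. Spin at about 150 g for five minutes and reseed at 500,000 viable cells per ml. Reduce serum again, in smaller steps, only after two or three passages above 90% viability with steady growth.
2. Open fresh medium, since glutamine decays in storage. Check whether you need to add it (usually 4 to 8 mM, unless using GS selection), and whether your line needs hypoxanthine and thymidine.
3. Make sure the medium contains about 0.1% poloxamer 188, because serum was protecting against shear. Clumping should ease as viability improves. Otherwise add an anti-clumping agent, leaving it out before transfection.
4. Retest for mycoplasma now. It is less likely, but would undermine any rescue.

To separate the first two causes, run fresh medium at both the current and the earlier serum level. If both recover, suspect the old bottle.

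If neither improves within a week, thaw a new vial and adapt over four to eight weeks, trying a second medium alongside and freezing cells at each stable stage.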